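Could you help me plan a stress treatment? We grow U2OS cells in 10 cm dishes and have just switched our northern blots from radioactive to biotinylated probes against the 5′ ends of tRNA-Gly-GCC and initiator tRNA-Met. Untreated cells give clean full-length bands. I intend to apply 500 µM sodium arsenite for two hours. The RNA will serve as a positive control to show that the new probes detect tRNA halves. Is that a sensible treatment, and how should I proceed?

Go ahead with arsenite at the dose and time you propose.

The choice of stressor becomes a problem when someone wants to attribute cleavage to oxidation. The antioxidant N-acetylcysteine does not stop arsenite from generating halves, whereas it abolishes the response to menadione, so that question calls for 100 µM menadione for 2 hours. Menadione also yields more, because it both frees RNases from their inhibitor RNH1 and inhibits the RTCB ligase. Arsenite does only the former, and hydrogen peroxide only the latter.

Your RNA, however, is a positive control for probes. It has to contain halves, and their cause does not enter into your conclusion. The usual procedure will do.

1. Grow two matched dishes to about 70–80% confluence.
2. Give one 500 µM sodium arsenite and the other vehicle, and incubate for 2 hours. Collect the spent arsenite medium as hazardous waste.
3. Rinse with cold PBS and extract total RNA by a method that retains small RNAs.
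4. Run equal amounts, about 10 µg per lane, on a 15% urea-polyacrylamide gel beside a small RNA ladder.
5. Transfer to positively charged nylon, crosslink, and hybridize with each probe separately.
6. Look for a band of roughly 30–35 nucleotides that is stronger in the treated lane. Expect only a percent or two of the tRNA to be cut, so take a long exposure as well as a short one. This matters most, because an exposure suited to the full-length band can miss the halves entirely.
7. Once you see the band, store the remaining RNA in single-use aliquots at −80 °C.

Experience with these treatments differs among labs, so confirm the yield from this first pair of dishes before preparing a large batch.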